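**Calibrating a denominator**

In E. coli carrying the regulator LuxR, adding the inducer AHL can repress the standard reference promoter, by an unknown route. If the reference halves, every promoter measured against it appears twice as strong. A normalised value is thus only as sound as the assumption made about its divisor.

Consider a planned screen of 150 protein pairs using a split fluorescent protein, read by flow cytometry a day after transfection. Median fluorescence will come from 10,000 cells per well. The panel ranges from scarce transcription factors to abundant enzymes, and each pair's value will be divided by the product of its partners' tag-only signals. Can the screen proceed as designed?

The untested assumption here is that doubling the product doubles background. In split-intein luciferase assays, background can rise substantially less. If fluorescence follows suit, scarce pairs will have divisors that are too small, like the repressed promoter, and will displace abundant true interactors from the hit list.

Omitting the inducer rescues the bacterial reference, but a mismatch in scaling calls for a calibration curve. Before proceeding, add several dozen presumed non-interactors spanning the panel's products. Using these alone, fit log signal = α + β·log(product). If β is near one, division will serve, and if it is well below one, division overcorrects. In either case, each candidate can be scored by subtracting the line's prediction from its log signal, with the negatives' 95th percentile as the cutoff.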